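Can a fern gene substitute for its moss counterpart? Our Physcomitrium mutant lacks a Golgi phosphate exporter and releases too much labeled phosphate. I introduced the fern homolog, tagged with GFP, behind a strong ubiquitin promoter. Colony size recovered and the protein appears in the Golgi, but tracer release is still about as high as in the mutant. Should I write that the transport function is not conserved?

Not yet. Heavy expression of a working Golgi exporter can cause as much efflux as its absence, probably through a barely visible pool at the plasma membrane. Recovered colonies and Golgi fluorescence do not exclude that. Put the fern gene under the moss gene's promoter, choose at least two lines with roughly normal transcript levels, and repeat beside wild type and mutant. Normal efflux then means that it substitutes. Separately, compare your strong construct with empty vector in wild-type moss, since not all transporters behave this way. An increase there indicates gained activity.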